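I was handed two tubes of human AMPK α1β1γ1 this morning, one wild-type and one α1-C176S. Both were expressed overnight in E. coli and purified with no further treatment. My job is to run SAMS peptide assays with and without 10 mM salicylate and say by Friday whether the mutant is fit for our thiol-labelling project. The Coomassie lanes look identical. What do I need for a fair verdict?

Salicylate alone would probably make me fail a working enzyme. Its pocket is stabilised by phosphorylated β1-Ser108. Bacterial wild-type puts that phosphate on about half its molecules by itself, and C176S loses this autophosphorylation. The evidence is thin, so I will blot both tubes for pSer108 and total β1.

To judge function, I will use A-769662 plus AMP, which should activate even the unphosphorylated mutant. I will compare salicylate responses only after incubating both proteins with CaMKK2 and MgATP until pThr172 and pSer108 level off and match.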